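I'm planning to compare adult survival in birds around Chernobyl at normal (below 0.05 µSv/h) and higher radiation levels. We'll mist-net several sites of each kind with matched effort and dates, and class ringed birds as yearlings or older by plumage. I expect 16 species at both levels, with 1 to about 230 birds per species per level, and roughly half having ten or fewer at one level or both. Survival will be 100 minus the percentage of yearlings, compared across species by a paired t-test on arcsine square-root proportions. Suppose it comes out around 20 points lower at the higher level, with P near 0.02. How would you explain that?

In a roughly stable population, yearlings replace the adults that have died, so the proportion of older birds estimates annual adult survival. With five birds, that proportion has a standard error of roughly 20 points, and a single bird must give 0% or 100%.

Could those sparse species create your difference? Their raw proportions are noisy, but err in either direction. Averaging over 16 species reduces the uncertainty to very roughly 5–10 points, and the paired test already counts that scatter in its error term. Small samples therefore mainly cost you power and precision, and are an unlikely explanation for a 20-point gap with P near 0.02.

I would take the result as evidence that the more contaminated sites really hold a larger share of yearlings, consistent with lower adult survival and replacement by young recruits. Report it with its confidence interval as apparent survival, since age ratios count adults that leave as losses and assume steady numbers. Chronic radiation exposure is a plausible cause, although this comparison establishes an association.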